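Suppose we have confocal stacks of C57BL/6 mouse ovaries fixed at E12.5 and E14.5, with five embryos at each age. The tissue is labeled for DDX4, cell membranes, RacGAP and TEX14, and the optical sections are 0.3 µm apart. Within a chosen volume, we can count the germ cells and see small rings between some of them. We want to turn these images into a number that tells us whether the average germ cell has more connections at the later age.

Most people would first divide TEX14 rings by germ cells, since TEX14 is the standard marker of stable bridges. To see what that measures, follow how a ring becomes visible.

A germ cell divides incompletely, leaving a bridge that carries RacGAP. TEX14 accumulates afterward, first in patches and later as a complete ring. Fixation therefore catches some bridges before they have detectable TEX14.

Let a volume contain N germ cells and B RacGAP-positive bridges, of which T carry TEX14. The labeled fraction is f = T/B, so

T/N = (B/N) × f.

Dividing the late value by the early value gives

fold change in T/N = fold change in B/N × (late f / early f).

Expect f to be roughly 0.5 at E12.5 and 0.9 at E14.5. The last factor is then about 1.8, so constant abundance looks like a near doubling. Requiring both markers does not help, because TEX14-positive bridges are a subset of RacGAP-positive ones, and the double-positive count is still T.

We must therefore measure B independently of TEX14, as follows.

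1. Hide TEX14 and mark every RacGAP ring, or bar in side view, joining two germ cells.
2. Confirm each position against the membranes in three dimensions, since ordinary midbodies and remnants also carry RacGAP. The accepted objects give B.
3. Count germ cells in the same volume to obtain N.
4. Reveal TEX14 and grade each bridge as absent, partial or complete. Add the last two categories to obtain T.
5. Check that nearly all TEX14 rings carry RacGAP, and troubleshoot the staining otherwise.
6. Calculate B/N for each ovary. Each bridge touches two cells, so connections per cell equal 2B/N. Compare this between ages, and report T/B separately as maturity.

The expected fractions rest on limited evidence, so use your own T/B values. Staining also cannot prove that every RacGAP-only ring is open or will persist.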